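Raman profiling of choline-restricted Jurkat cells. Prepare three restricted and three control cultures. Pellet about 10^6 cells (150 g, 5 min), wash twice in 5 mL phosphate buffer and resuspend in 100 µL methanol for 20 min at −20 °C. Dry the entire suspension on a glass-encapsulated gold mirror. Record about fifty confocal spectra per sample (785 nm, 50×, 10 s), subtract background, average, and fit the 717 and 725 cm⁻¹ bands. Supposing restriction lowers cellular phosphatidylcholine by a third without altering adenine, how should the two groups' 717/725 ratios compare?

I read 717 cm⁻¹ as the choline headgroup and 725 cm⁻¹ as adenine, so intact restricted cells should give roughly two-thirds of the control ratio, if phosphatidylcholine dominates the choline signal. But does the laser still see that composition?

Methanol dissolves phosphatidylcholine well. A million cells contain roughly a few micrograms, which 100 µL can easily hold, so I expect substantial extraction even in the cold. Adenine in nucleic acids stays behind. Drying the entire suspension keeps all the lipid on the mirror, but doesn't return it to its original place. Some will coat the cells, while much dries as films and rims. A confocal spot samples only micrometres, so fifty spectra aimed at cells would miss that material systematically.

Would the loss cancel between groups? It would if the same fraction ended up under the laser in each. However, that fraction depends on cell density, spreading and drying, and a difference of a few tens of percent would rival the biological effect. A depleted 717 band is also hard to fit only 8 cm⁻¹ from adenine, and any shared residual signal pulls the groups together.

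I therefore wouldn't expect a dependable one-third drop. Spectra from cells will most likely give low ratios in both groups, with a weakened or erratic difference, while lipid deposits give high ones. I would use live or briefly formaldehyde-fixed cells without methanol, where a ratio near two-thirds of control is reasonable, and confirm phosphatidylcholine in a bulk lipid extract.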